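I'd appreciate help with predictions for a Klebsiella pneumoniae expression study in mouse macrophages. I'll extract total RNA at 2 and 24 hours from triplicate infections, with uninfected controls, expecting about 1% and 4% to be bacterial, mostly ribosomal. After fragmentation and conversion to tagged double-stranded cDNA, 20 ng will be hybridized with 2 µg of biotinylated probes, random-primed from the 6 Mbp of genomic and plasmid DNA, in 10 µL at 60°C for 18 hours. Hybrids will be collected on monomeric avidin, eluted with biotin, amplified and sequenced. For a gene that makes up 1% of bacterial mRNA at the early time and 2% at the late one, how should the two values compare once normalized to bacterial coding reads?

Let's follow one fragment from our gene. Once extracted and copied into cDNA, it can no longer respond to the macrophage, so its abundance is fixed unless our handling favours it differently at the two times. After denaturation, it spends 18 hours looking for a partner. Could it find all its probes taken?

We have 2 µg of probe spread over 6 Mbp, or roughly 300 pg for a 1 kb gene. The bacterial cDNA amounts to 0.2 ng early and 0.8 ng late. If roughly 5% is mRNA, our gene contributes 0.1 pg and 0.8 pg. Even late, its probes outnumber it several hundredfold. Ribosomal fragments are more numerous, but they use their own probes, of which there are roughly 13 ng. Our fragment faces no meaningful competition.

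Could it run out of time, or pair with its original complement? Probe is at 200 ng/µL, enough for a genome this small to reanneal substantially within hours in ordinary hybridization salt. Our fragment is far likelier to meet a probe than its old partner. Probes also pair with each other, which may limit recovery, but that process is set by probe concentration and is the same in both tubes.

Next, our fragment rides through binding, washing, elution and PCR. Its length and GC content affect its chances, but these are essentially the same at both times, so the bias largely cancels in the ratio. The fourfold rise in bacterial material drops out when we divide by bacterial coding reads.

We should therefore expect the late value to be about twice the early one, roughly 1% and 2%, although gene-specific capture bias could shift both together. That represents a doubling of the gene's share of bacterial mRNA, which need not mean twice as many copies per bacterium.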